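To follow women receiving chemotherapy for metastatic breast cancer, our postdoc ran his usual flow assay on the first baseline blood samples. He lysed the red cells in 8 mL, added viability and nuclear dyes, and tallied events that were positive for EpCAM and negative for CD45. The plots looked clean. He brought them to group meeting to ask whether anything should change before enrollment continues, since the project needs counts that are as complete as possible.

Stop using CD45 to reject cells, and use it only to label EpCAM-positive subsets. Tumor cells in blood can pick up this protein from white cell vesicles, so clean plots may hide an undercount that differs for every woman.

The replacement for leukocyte exclusion is a single channel containing CD3, CD14, CD16, CD19, CD20 and CD56. From fresh blood, he should sort live, nucleated, EpCAM-positive singlets three ways: lineage-negative without CD45, lineage-negative with CD45, and lineage-positive. The last group matters because breast tumor cells can carry CD3 and sometimes CD14. Genomic support for such cells is still limited, and some events will be leukocytes or doublets. He should image both of the added groups and, if possible, look for copy-number alterations absent from the patient's own white cells.

He can then add the first two groups to the verified members of the third and divide by 8 mL. Running 8 mL of healthy blood identically will show the background in each.

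The conventional count should remain separately visible, because prognostic cutoffs built on it do not apply to the sum. Even the revised assay will miss clusters and cells lacking EpCAM.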